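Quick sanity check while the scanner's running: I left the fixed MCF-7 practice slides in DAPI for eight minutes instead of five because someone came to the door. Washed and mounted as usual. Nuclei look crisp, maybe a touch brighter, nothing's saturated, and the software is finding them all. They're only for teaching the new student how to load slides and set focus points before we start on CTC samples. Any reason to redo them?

No, keep them. DAPI staining of fixed cells is very forgiving, and eight minutes is well within the usual range. Crisp, unsaturated nuclei that the software finds are all you need for teaching slide loading and focus points, and a little extra brightness may even make focusing easier.

Store them flat in the dark at 4 °C, with the edges sealed if the mountant doesn't set, and the student can reuse them for weeks. When you move to CTC samples, just set the exposure on a slide stained with your normal protocol.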